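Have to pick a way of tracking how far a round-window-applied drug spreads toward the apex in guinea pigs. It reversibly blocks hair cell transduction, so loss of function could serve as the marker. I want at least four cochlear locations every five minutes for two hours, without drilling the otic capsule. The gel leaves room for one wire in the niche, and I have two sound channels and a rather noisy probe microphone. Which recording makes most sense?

Use tone-pip compound action potentials from the round-window wire. Near threshold, each frequency reports on its own cochlear place, so threshold shifts should appear successively toward the apex. The raw microphonic mostly reflects the base, and emissions would be limited by your microphone.

- Test 16, 8, 4 and 2 kHz, roughly 4, 6.5, 9 and 11.5 mm from the base. Add 24 or 32 kHz if your speaker allows, since the drug may never reach the more apical sites.
- Use 5 ms pips with 1 ms ramps, alternating polarity, at 20 per second. Five frequencies at six levels with 64 sweeps each take about 100 seconds.
- Track the level giving a fixed response, around 10 µV, in 5 dB steps, and define arrival as a sustained 10 to 15 dB shift. Large shifts localise poorly because louder pips recruit other regions.

Take 20 minutes of baseline with plain gel, since gel can shunt the electrode, and run vehicle controls. Keep the cochlea warm, because cooling raises high-frequency thresholds and mimics drug arrival.

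If the drug also affects synapses or nerve fibres, use your second channel for suppression of the microphonic. It assesses hair cells more directly, but the signal is smaller and needs longer averaging. Set the suppressor to each test place's frequency and the probe tone about an octave lower, since closely spaced tones isolate currents that largely cancel. Check at baseline that each site clears the noise within your five-minute cycle, as the more apical ones may not.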